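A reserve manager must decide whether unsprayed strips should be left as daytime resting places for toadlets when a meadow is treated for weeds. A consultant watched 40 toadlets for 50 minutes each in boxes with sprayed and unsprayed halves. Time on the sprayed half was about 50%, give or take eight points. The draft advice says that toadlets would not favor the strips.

Most readers would accept the draft because the estimate looks precise.

1. Does the interval exclude strong avoidance?

No. It covers only 50 minutes, when toadlets may not yet have chosen resting places. Daily occupancy could be far lower.

2. Would more frequent observations help?

No. They would sample the same unrepresentative period.

3. What should precede the advice?

Record for about 24 hours, using infrared overnight and scoring every 15 minutes. Compare the animals' percentages on sprayed ground with 50%. Any benefit from strips would still need checking in the field.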